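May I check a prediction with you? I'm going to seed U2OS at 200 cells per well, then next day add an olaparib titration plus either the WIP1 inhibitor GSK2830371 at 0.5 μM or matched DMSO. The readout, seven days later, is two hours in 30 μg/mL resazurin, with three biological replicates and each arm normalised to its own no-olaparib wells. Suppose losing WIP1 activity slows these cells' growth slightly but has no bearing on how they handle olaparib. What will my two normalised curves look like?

Let's start with what we divide by. Each well is compared with no-olaparib wells from its own arm, so if GSK2830371 multiplies cell number, or resazurin reduction per cell, by a constant factor, that factor cancels. We need to ask whether anything makes it vary along the titration.

One candidate is saturation, because the reference wells are the fullest. With a doubling time of roughly 25 to 30 hours and a short lag, 200 cells become roughly 10,000 to 25,000. Assuming a 96-well plate, we are at most approaching confluence, and two hours in about 120 μM resazurin is unlikely to exhaust the dye. To separate the curves appreciably, the DMSO wells would have to plateau well ahead of the slightly slower inhibitor wells, which this sparse seeding makes unlikely.

Next, olaparib acts through replication, so slower cells get fewer chances to be harmed, and that doesn't cancel exactly. Suppose we lose 5% of our doublings, which already costs about a fifth of the final cell number. If olaparib's effect per division is unchanged, a dose leaving 50% in the DMSO arm leaves 0.5 raised to the power 0.95, or about 52%, in the inhibitor arm. We would need much stronger slowing to see that above ordinary scatter.

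Could the inhibitor change olaparib sensitivity through another target? It binds allosterically, depending on a flap region that distinguishes WIP1 from related phosphatases, and 0.5 μM is a modest cellular dose. An off-target effect strong enough to move the curve is unlikely.

So we should expect two essentially superimposed curves, both starting at 100% and falling with about the same IC50 and slope. The growth effect will appear as somewhat lower raw fluorescence in the inhibitor arm, and will all but vanish once we subtract the blank and normalise.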